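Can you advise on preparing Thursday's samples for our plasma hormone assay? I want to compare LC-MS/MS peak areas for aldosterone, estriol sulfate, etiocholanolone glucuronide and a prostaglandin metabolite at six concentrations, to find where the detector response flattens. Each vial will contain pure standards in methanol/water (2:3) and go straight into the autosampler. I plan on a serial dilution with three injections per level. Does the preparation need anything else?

Your plan is fine as it stands. Pretreatment matters when these compounds are recovered from spiked, charcoal-stripped plasma by precipitation and solid-phase extraction, where phosphoric acid lowers the yield and a brief proteinase K digestion raises it. Your vials hold pure standards in solvent and are injected directly, so there is no protein to digest and no extraction in which to lose anything.

Make the six dilutions as usual and inject each three times, working from low to high. Plot area against concentration and read off where each curve bends.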